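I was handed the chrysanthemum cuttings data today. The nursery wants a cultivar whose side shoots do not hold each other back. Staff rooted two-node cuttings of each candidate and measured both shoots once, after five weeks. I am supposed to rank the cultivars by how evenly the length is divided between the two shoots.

I can calculate longer length over combined length, but a value near 0.5 will be ambiguous. The shoots may have grown together, or one may have dominated, stopped, and let the other catch up. That happens in some Arabidopsis lines, and I don't know whether chrysanthemum does it. Before ranking, I'll repeat with daily measurements and plot upper against lower shoot length for each cutting. Diagonal tracks suggest weak competition. Tracks that hug an axis and then swing toward the diagonal suggest suppression and release. I'll count both kinds per cultivar.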